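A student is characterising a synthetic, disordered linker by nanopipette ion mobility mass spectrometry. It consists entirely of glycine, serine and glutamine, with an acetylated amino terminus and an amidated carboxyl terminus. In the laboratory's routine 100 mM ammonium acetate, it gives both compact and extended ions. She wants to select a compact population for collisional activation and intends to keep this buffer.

1. When does buffer concentration work against compact ions?

It does so when attraction between oppositely charged regions compacts a disordered chain. Even ammonium acetate screens that attraction, favouring extended, highly charged ions, so about 20 mM is preferable.

2. Does that apply to this linker?

No. Its side chains are neutral and both ends are capped, leaving no charged regions to attract each other in solution.

3. How should she proceed?

She should keep her buffer, spray gently, and select an intense, low charge state whose measured mobility is compact.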